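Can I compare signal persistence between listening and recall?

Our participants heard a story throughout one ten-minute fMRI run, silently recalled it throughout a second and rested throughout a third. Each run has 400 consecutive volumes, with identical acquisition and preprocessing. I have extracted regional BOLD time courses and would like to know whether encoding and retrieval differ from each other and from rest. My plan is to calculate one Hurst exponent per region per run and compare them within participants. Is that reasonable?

Yes. Comparing memory phases needs special care when each lasts only seconds and its series has to be assembled from many trials. That assembly tends to raise the exponent, so the reference must be segmented too. Each of your phases fills an unbroken run, however. There are no joins, and intact rest is the right reference.

Use ordinary detrended fluctuation analysis. Centre each regional time course, accumulate it, and fit a quadratic inside windows of length s. Calculate the root-mean-square error of those fits, F(s), for a range of window lengths. The gradient of log F on log s is H. Use a common fitting range over which all three conditions look linear, and confirm that randomly reordering the volumes brings H to about 0.5.

Then make your paired comparisons for each region, correcting for the number of tests. As usual, check whether head motion differs between runs, and remember that listening and silent recall differ in auditory input as well as in memory demands.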